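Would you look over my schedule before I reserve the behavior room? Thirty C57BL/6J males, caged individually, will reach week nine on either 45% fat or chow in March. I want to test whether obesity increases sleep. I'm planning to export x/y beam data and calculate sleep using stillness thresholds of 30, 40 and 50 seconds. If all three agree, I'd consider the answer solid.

Your three thresholds stand out, because all three fail in these mice, as does 20 seconds. Obese males on this regimen sleep roughly one to two hours more per day by EEG, and beam-pause scoring does not recover that increase. Three agreeing null results would look convincing without showing that sleep is equal.

Here is how I would use March.

First, arrange EEG/EMG recording, with surgery early enough for recovery before week nine. This is the essential booking, since it tells sleep apart from wakeful stillness. Include the chow group under the same caging conditions.

Second, retain three days of beam monitoring at 10-second intervals, once the mice have had at least a week living alone. Describe the output as locomotor activity, giving a two-hourly profile along with light, dark and daily totals. Look for the obese animals' drop after lights-off.

Finally, remove the threshold comparison from your analysis, and test your hypothesis on minutes of EEG/EMG-scored sleep per 24 hours.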